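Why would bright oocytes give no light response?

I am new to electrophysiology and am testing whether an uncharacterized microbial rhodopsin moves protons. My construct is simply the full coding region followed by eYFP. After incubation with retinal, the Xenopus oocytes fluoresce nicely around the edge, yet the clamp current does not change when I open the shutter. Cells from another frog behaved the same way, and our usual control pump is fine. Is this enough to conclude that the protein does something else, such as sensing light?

No, because a rhodopsin can reach the surface and glow while being disabled by the eYFP attached to it. Many tolerate a direct C-terminal fusion, but some lose most or all of their current, even with a little epitope tag. Using more frogs just repeats that risk. The question stays open until you have tried both a tag-free protein and a redesigned fusion.

1. Make the tag-free clone by ending the reading frame where the natural gene ends.
2. Begin the redesigned fusion with a leader, since poor surface delivery can hide activity even without a tag. Use amino acids 1–105 of the rat gastric H+/K+-ATPase β-subunit, then the first ten of Coccomyxa rhodopsin, then your protein with any predicted N-terminal targeting peptide removed.
3. Continue that fusion with the Kir2.1 Golgi trafficking signal, and only then eYFP. Finish with the Kir2.1 ER export signal.
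4. Divide one batch of oocytes among these two clones, your old one and the control pump. Give each cell about 30 ng of cRNA and allow two to three days at 16°C with 1 µM all-trans-retinal.
5. Illuminate at potentials from −120 to +30 mV.

A response from the tag-free clone indicates that eYFP was interfering. If the leader boosts surface fluorescence along with current, too little protein was probably reaching the membrane. If every version is flat, try an independent readout, such as light-driven pH changes in vesicles containing untagged protein.

Once you have a signal, exchange sodium for N-methyl-D-glucamine and chloride for aspartate. Proton pumping will continue. It should also keep its outward direction over roughly pH 5.6–8.8, while weakening in acidic baths and at negative voltages. Should it reverse, check your clone, as one substitution at the conserved helix III arginine can create a proton channel.

Treat the recipe as a first attempt. It derives largely from a single rhodopsin, and whether the inserted signal helps by spacing, trafficking or both is unknown.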